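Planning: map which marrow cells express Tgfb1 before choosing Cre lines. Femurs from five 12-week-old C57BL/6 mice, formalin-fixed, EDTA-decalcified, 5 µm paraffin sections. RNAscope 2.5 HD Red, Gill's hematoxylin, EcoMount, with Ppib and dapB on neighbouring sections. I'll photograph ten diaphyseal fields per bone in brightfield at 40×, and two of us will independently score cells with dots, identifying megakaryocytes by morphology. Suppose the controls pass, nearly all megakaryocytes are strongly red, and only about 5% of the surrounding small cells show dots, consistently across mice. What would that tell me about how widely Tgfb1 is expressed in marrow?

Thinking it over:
The megakaryocyte signal would be easy to believe. Marrow contains alkaline phosphatase that could develop the red chromogen, but surviving enzyme or nonspecific sticking should also colour the dapB section. Misidentification hardly worries me either, since little else in the diaphysis has that size and a lobed nucleus.

Could sectioning explain the negative neighbours? A 5 µm slice contains a substantial part of a cell only 7 to 10 µm across, so a cell with dozens of detectable transcripts would rarely come out blank. It would matter only if these cells were already down to one or two dots each.

They might well be. Counting dots in brightfield works comfortably in large cells with pale cytoplasm, whereas I am mostly looking at granulocytes, lymphocytes and erythroid precursors, many with little RNA and dense nuclei filling much of the profile. Fixation and prolonged decalcification will reduce the available target, and Gill's hematoxylin can hide a small dot over chromatin. A polyploid megakaryocyte has so much more RNA that it could stay vivid through all this. Ppib could likewise pass on the strength of megakaryocytes and large precursors while mature cells barely register. Agreement between five mice and two scorers would not help, because all share the same detection limit. That matters here, as lymphoid and myeloid cells are well-known makers of TGF-β1, and I could wrongly drop their Cre lines.

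I would therefore read the result as showing that megakaryocytes carry the most Tgfb1 message per cell in these fields, with 5% only a lower bound for everything else. I am confident of that ranking, and think substantial undercounting is likely, though unproven. Before excluding any lineage, I will score Ppib specifically in the small cells and reimage the existing Tgfb1 and dapB slides using Fast Red's fluorescence to reveal obscured dots. Meanwhile, a broad haematopoietic driver stays on my list beside the megakaryocyte one.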